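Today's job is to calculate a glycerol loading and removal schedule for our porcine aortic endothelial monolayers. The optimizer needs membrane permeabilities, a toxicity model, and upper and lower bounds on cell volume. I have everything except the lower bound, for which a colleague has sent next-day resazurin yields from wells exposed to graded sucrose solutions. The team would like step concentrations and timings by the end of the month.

Every step depends on that bound, and sucrose alone could make it needlessly strict. Sugar can damage attached endothelial cells more than NaCl at the same nominal osmolality, although findings vary enough that I must check ours.

Before optimizing, I will repeat the exposures with both solutes together, matched by osmometer and normalized to washed isotonic controls. I will pick an osmolality below where the worse curve declines, then enter isotonic osmolality divided by that value as the minimum osmotically active fraction. The resulting schedule still needs testing on cells.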